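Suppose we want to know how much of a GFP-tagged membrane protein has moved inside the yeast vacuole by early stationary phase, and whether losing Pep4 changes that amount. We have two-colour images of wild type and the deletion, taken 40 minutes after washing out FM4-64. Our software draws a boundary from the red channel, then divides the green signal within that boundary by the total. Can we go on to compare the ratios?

Not yet, because every ratio depends on red meaning vacuole. In cells this old, much of the dye is still on its way, and the software will outline the wrong compartments. Remember two numbers: half an hour in log phase, about three hours in early stationary phase. And without Pep4, or Atg15, even three often falls short. Those are rough guides, so we test each strain at three, four and five hours against brightfield, then reimage at matched culture ages using the earliest dependable chase. If the mutant never labels cleanly, we need an independent boundary.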